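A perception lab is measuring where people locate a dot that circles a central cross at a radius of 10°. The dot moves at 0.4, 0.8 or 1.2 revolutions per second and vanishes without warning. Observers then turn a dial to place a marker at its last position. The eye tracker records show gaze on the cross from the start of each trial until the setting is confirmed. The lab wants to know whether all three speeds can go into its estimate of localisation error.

Start by identifying which action produces the recorded position, because that determines which errors enter it. In general, recorded position = perceived position + response error.

If the response is a saccade to the revolving dot, its amplitude is gain × R, where R is the radius. At f revolutions per second, linear speed is v = 2πRf, and gain is roughly 0.39 + 0.56 exp(−0.010v). The fastest condition here gives 75°/s, so a saccade would fall about a third short, apparently because of how it is programmed. Requiring a gain of 0.85 would give a provisional ceiling of 20°/s, or 0.32 rev/s.

These observers, however, hold fixation and answer with a dial. No saccade contributes to the setting, so the gain term and its ceiling drop out. The relevant constraint is attentional tracking, which holds up to about 2 rev/s, and all three rates lie below that.

Keep every speed and proceed as usual. Subtract the dot's final position from each setting, then summarise radial and angular errors by observer and speed.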